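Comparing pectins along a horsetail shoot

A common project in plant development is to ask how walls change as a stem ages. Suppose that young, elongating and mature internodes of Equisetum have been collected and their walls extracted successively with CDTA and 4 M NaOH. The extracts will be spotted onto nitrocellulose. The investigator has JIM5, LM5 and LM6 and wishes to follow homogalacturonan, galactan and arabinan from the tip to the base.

The solvent that releases a pectin epitope depends on the plant lineage. CDTA works well in most land plants examined, but spikemosses yield even their homogalacturonan mainly to NaOH. In horsetail, galactan and arabinan signals can peak in NaOH, while the JIM5 signal there may reach roughly a fifth of that in CDTA. The horsetail evidence is tentative, so each tissue needs checking. With CDTA alone, a change in extractability could be mistaken for a loss of polymer.

Apply all three antibodies to both extracts at every stage. Retain JIM5 for the alkali extract, where it can still bind despite ester removal, and include LM19 to reveal unesterified homogalacturonan that it overlooks. From unsaturated spots equivalent to the same starting wall mass, calculate for each antibody:

Alkali share = NaOH signal / (CDTA signal + NaOH signal).

Discontinue an extract only if its contribution is reliably negligible. The share is not a mass fraction, and alkali signals say nothing about native esterification. Any claim of scarce pectin also requires sugar measurements on the original walls, both extracts and the residue.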